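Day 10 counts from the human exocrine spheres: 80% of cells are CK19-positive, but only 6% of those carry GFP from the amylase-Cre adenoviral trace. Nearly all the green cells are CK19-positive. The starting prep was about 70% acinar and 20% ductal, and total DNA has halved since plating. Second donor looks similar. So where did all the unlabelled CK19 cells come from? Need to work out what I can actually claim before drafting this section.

My best guess is a mixture of acinar cells that escaped labelling and ductal cells that survived or expanded, but I can't apportion them without the initial labelling efficiency. GFP-negative doesn't mean non-acinar.

For every 100 cells plated, about 70 were acinar and 20 ductal. Taking DNA as cell number, 50 remain, of which 40 are CK19-positive and only two or three of those are green. The original ductal cells could supply all the rest by surviving and doubling once, but so could unlabelled acinar cells. If I labelled only 6% of acinar cells, nearly all the CK19 population could be acinar-derived. At 30% labelling, it would be about a fifth. Both estimates assume that labelled and unlabelled cells behave alike and that GFP persists, whereas an adenoviral reporter dilutes with division.

So first I need any samples fixed around days two to three, stained for GFP, amylase and CK19. Those give me both efficiency and specificity, which matters because a little leak into ductal cells could explain this few green cells. Ki67 and cleaved caspase-3 on the same material would show which population was growing or dying. If I have nothing saved, I'll add that time point to the next donor, with EdU pulses and a reporter-only control. The stronger test is to culture sorted UEA-1-positive acinar and CD133-positive ductal cells separately, also giving the ductal fraction both vectors to check for leak.

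Low labelling is likely if I transduced at 37°C, where the amylase promoter fades quickly. Cold preserves it while still allowing adenoviral transduction, so I'll infect part of the next fresh prep overnight at 4°C, wash and move it to 37°C, then check whether more cells label than with warm infection.

For now I can write, "In two donors, nearly all cells labelled by amylase-Cre were CK19-positive at day 10, consistent with acinar cells acquiring a duct-like phenotype. Labelled cells made up about 6% of the CK19-positive population, and the origin of the remainder was not determined." I'll report the halving of DNA alongside that. I can't claim that most sphere cells are acinar-derived, or that most acinar cells convert, since I'm only seeing the survivors.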